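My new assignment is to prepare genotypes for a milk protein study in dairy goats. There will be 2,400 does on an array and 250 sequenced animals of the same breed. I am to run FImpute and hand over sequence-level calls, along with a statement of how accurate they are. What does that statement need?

A single genome-wide figure would make every locus look equally trustworthy. In sheep, an overall correlation above 0.9 coexists with whole megabases under 0.7, and I should be prepared for similar holes in goats.

So I need a map. I'll rotate through five sets of 50 sequenced goats, taking each out of the reference and hiding everything except its array sites. After imputing, I'll correlate calls with the truth at each hidden variant and take means in consecutive 1-Mb bins.

I also need a response to a crash, since a short stretch can cost FImpute an entire chromosome. Sheep coordinates won't transfer, so everything goes in whole first. If a chromosome dies, I'll try it once without a suspect block, perhaps one Minimac3 handles badly, and once without equally many variants elsewhere. The suspect gets excluded only if its removal alone helps. Otherwise I'll look at memory, input files and other regions.

I'll deliver all the calls that complete, list any gap as unimputed, and mark bins that sink well below the rest, starting from about 0.7.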